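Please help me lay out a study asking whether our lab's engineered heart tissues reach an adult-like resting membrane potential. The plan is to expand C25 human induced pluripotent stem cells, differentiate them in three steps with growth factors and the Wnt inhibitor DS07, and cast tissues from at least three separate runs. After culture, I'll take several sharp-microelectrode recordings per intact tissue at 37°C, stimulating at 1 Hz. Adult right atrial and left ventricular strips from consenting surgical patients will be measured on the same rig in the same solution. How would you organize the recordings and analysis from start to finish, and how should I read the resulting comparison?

Let's first ask what the shared rig cancels. Temperature, bath potassium and junction potentials should affect all groups similarly. Impalement leak might not, because small engineered cells are more easily depolarized than adult ones. However, coupled cells in intact tissue share that load, so stable impalements should leave a rough error of only a few millivolts. That would blur a small gap but hardly create one of 15 to 20 mV.

Pacing may also act unequally, because engineered tissues can beat spontaneously and drift upward during diastole. We can see this directly, so we confirm capture at 1 Hz and measure both maximum diastolic and pre-stimulus potential. Tissues that outrun the stimulus get reported separately, with adult strips paced at a matching rate.

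Could C25 be peculiar? Lines and protocols do differ, but our question concerns our own tissues. Even a large line effect would leave that answer intact, and separate differentiation runs cover the relevant variation.

So we fix culture age and an equivalence margin beforehand, say 5 mV, and interleave engineered and adult recordings. We equilibrate all preparations in the same oxygenated solution, allowing surgical strips about an hour to recover, and note donor diagnoses and drugs. Using 3 M KCl electrodes, we sample several sites, accepting abrupt entries, stable baselines and withdrawal offsets within about 2 mV, without selecting for negative values. We average sites within tissues, nest tissues within runs or patients, and compare against atrium and ventricle separately, expecting adult values of roughly −75 to −85 mV.

The design answers our question. If the difference's confidence interval lies within our margin, these C25 tissues have an adult-like resting potential relative to that chamber. If it lies wholly beyond the margin on the positive side, they remain depolarized, and if it straddles the margin, we need more runs or donors. A match establishes this one property, without proving overall maturity or chamber identity.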